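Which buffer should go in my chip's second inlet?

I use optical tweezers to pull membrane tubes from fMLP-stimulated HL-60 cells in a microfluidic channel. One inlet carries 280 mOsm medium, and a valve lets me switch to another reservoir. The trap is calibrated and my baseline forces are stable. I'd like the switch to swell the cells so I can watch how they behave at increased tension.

Most people would load half-strength medium, but you could end up with no detectable tension step. These cells can compensate at 140 mOsm and stay polarized. That is a property of the cells, so using tweezers and perfusion won't remove it.

Make several reservoirs instead. Mixing one part medium with one, two or three parts water gives 140, about 93, and 70 mOsm. Match fMLP and flow rate across them. Read a cell's static tether force, switch inlets, wait roughly five minutes, then pull a fresh tether from that cell. Pause flow while reading to avoid drag on the bead, and use only single tethers no older than 15 seconds.

Keep the mixture with the least water that gives a repeatable rise. At 70 mOsm, anticipate lost leading edges and forces going from around 40 to nearly 60 pN, so make sure your trap can hold that.

Not everyone sees the same buffering, and the crossover isn't pinned down. Check it on your chip, and recheck if you sample earlier.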